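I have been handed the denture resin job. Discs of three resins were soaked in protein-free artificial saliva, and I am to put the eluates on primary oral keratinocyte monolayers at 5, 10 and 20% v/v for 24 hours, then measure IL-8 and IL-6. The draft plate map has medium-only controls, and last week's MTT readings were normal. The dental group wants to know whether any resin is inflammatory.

On this map, saliva rises along with the resin dose. Its salts alone can drive keratinocyte IL-8 up as much as roughly 15-fold with MTT unchanged, so a harmless resin could give me a convincing dose curve.

First I need disc-free saliva at 1, 2.5, 5, 10 and 20%, beside medium alone, for the same 24 hours. I'll assay both cytokines neat, 1:5 and 1:25 to keep high blanks readable. After setting a tolerance from control variability, I'll divide each blank by medium and take the highest percentage that passes for both. Even 5% may fail.

If nothing passes, I'll extract in medium or pilot full-thickness tissue with complete saliva. Tissue tends to show no consistent IL-8 rise, although its IL-6 can fall.

Every resin dose then gets topped up to the same total saliva. The resin effect is eluate divided by matched blank, which I'll report with absolute concentrations and the blank's own effect. The evidence on effect sizes is thin, so I'll repeat with other donors and confirm that a known inflammatory stimulus still stands out in my vehicle.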